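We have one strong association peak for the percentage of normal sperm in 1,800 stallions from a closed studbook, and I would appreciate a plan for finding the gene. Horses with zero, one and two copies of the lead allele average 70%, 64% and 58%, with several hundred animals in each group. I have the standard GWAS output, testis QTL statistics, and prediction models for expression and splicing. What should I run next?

The usual first move is to give additive GWAS statistics to S-PrediXcan and colocalization, and you should do just that. Recessive statistics are worth substituting when carriers resemble noncarriers and only homozygotes suffer, because dosage coding then dilutes the signal. Your heterozygotes sit halfway between the homozygotes, so dosage coding fits.

Run the unthresholded additive results against both the expression and splicing models. Keep Bonferroni-significant genes with coloc.abf PP.H4 above 0.8, then confirm that conditioning on the best colocalized variant flattens the peak.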